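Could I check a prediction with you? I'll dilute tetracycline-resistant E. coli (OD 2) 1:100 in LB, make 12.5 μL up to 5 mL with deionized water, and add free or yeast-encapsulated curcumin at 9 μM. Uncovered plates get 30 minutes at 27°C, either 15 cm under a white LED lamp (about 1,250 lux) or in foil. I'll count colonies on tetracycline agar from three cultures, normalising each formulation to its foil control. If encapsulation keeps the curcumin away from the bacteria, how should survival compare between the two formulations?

Curcumin kills under light through short-lived reactive species. Singlet oxygen travels only a few hundred nanometres in water, so curcumin held inside yeast should do little to bacteria outside, whereas free curcumin can associate with their envelopes.

The lamp could conceivably kill cells by itself, which foil controls would not reveal. However, 1,250 lux for 30 minutes is roughly 0.7 J/cm², only part of it blue, while killing E. coli without a sensitiser generally takes tens to hundreds of J/cm². Any small effect would also be shared by both formulations.

That low dose could limit killing by free curcumin too. In your favour, you have only roughly 40,000 cells per mL and 400-fold diluted LB, so little is present to screen light or quench oxidants. Cells injured in deionized water may also recover poorly on tetracycline agar, making damage easier to detect. I would be more confident of the direction than of a large kill.

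Survival should be higher with encapsulated curcumin, close to 100% of its foil control, while free curcumin should reduce survival below its own control. If both stay near 100%, increase the light dose before drawing conclusions, since protection only shows when the free form kills.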